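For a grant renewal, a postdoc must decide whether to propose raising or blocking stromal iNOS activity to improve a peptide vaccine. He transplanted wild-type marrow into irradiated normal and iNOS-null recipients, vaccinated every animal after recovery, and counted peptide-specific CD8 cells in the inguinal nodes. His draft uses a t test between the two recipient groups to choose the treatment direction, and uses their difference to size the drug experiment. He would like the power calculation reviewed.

The power calculation rests on a difference whose sign could be misleading. A vaccinated node normally fills with lymphocytes captured from the circulation, among them the precursors he hopes to expand. After irradiation, iNOS-null recipients can fail at this trapping. They may then yield fewer specific cells even if iNOS restrains division, and he would propose boosting an enzyme he ought to block. Normal swelling in the knockout colony offers no reassurance, since the defect involves irradiation and deficiency together.

The essential repair is to give each recipient type its own unvaccinated controls, and to add unirradiated normal and null mice, also with and without vaccine. If resources allow, he should put null marrow into both hosts as well, using null-into-null animals to see whether transplantation preserves the original phenotype.

A pilot should identify a day before effectors depart, with blood and spleen collected afterward. From an identical set of nodes per animal, he needs total cellularity, bystander lymphocytes, and the number and percentage of specific cells.

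Before examining the specific response, he should divide each group's vaccinated geometric mean cellularity by its unvaccinated value, then repeat for bystanders. A value around one, where controls enlarge, signals failed trapping. The group-by-vaccination interaction on log counts, with confidence intervals, provides the formal comparison.

Only comparable trapping lets him treat the counts as expansion. Higher counts in both null recipients and intact knockouts would then favor suppression by radioresistant cells, which are not all stromal. Agreement with intact mice matters because transplantation can alter responses even when swelling is preserved.

Otherwise, the renewal should call the question open. Equal counts could conceal opposing effects, and percentages cannot undo unequal priming. He could propose validating a stromal conditional knockout, or culturing each stroma with fixed numbers of T cells and dendritic cells, accepting that culture can inflate suppression. The trapping defect has limited evidence behind it, so his own controls must settle whether it occurs with this vaccine.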